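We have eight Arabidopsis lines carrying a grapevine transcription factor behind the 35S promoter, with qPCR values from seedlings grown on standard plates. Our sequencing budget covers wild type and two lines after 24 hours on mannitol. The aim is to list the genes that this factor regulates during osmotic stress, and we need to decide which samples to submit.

Measure the transgene with and without mannitol, and sequence the two lines that express it most strongly on mannitol.

The reason is that target genes respond to the factor present during treatment. At steady state, its transcript level equals the synthesis rate divided by the decay constant. Stress can alter both, even with 35S. Expression on mannitol is therefore your existing value multiplied by an unknown factor, the retention. If retention is small, your strongest line may resemble wild type, and real targets will be missing from the list.

1. Grow all lines and wild type with mannitol or mock treatment, using at least three independent pools each. Match the dose, seedling stage and harvest time planned for sequencing.
2. Using references that are stable on mannitol, calculate ΔCt = Ct(transgene) − mean Ct(references).
3. Each PCR cycle roughly doubles the product, so expression is proportional to 2^−ΔCt. Dividing treated by mock gives retention = 2^−(ΔCt mannitol − ΔCt mock). Judge departures from one against the scatter among pools.
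4. Rank by ΔCt on mannitol, lowest first, and record retention with each line's phenotype.
5. If just one line drops, suspect its insertion site and replace it. If independent lines drop, postpone sequencing and test an unrelated reporter with the same promoter and terminator.
6. A steady reporter points to your transcript. Search it for complementarity to stress-induced Arabidopsis microRNAs, including those with no known link to this gene family. Disrupt candidate sites with synonymous changes and make new lines.
7. Compare original lines, recoded lines and wild type in both conditions. Confirm that the recoded transcript persists, and see whether candidate targets and tolerance follow its level.

Evidence for such losses is limited to one gene under salt, with microRNA cleavage unproven. Let your own mannitol measurements decide whether any recoding is needed.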